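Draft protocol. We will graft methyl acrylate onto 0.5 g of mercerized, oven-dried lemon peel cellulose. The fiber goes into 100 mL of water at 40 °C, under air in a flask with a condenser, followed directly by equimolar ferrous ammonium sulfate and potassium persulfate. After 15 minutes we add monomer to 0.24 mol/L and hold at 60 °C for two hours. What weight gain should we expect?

Comments. Most readers will object to the air, but under a condenser this reaction does no better with nitrogen.

My concern is that dissolved reagents must work inside a compact solid. Whatever they cannot enter will seem unreactive, however suitable its chemistry. Protein clumped on beads, for instance, yields fewer identifications after cool overnight enzyme digestion than after a brief hot protocol, possibly because the clumps stay closed to the enzyme.

Your compact solid is the fiber, whose pores probably shut in the oven. Expect a gain of only a few percent, which could lead you to reject a cellulose capable of more than 80%.

Dried fiber needs reswelling even when it has been mercerized, so check that before blaming oxygen or scavenging of radicals by iron. Please revise as follows.

1. Stir the fiber slowly in its 100 mL of water for 24 hours at room temperature.
2. Keep it in that water and proceed as drafted in a fume hood, with the iron still equimolar.
3. Wash, Soxhlet-extract with acetone for 72 hours, and dry before weighing.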